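Does a protein behave the same way when a cell makes far too much of it? The ion channel formed by TRPM6 and TRPM7 apparently does not. When overexpressed, it reportedly passes much the same current with or without magnesium-ATP, whereas native channels in mouse trophoblast stem cells are substantially inhibited. The reason is unsettled, but the pattern is widespread: a contrast visible at modest abundance disappears at high abundance.

Exercise.

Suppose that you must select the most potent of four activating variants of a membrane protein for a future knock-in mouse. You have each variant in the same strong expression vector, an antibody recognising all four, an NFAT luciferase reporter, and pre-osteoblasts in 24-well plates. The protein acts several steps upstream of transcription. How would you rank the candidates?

Solution. The vector will make the protein plentiful, yet the ranking is meant to guide work at natural levels. Light output takes the place of current, and the four variants replace the two recording conditions. Their differences may likewise shrink, leaving noise to pick the mouse.

The channel cannot tell us when this happens. It is a particular finding in pre-osteoblasts that a roughly threefold advantage can be gone at 24 hours, even for an indirect activator, probably because the response has reached its limit.

You need not resort to native expression, but you must measure before that limit. Transfect 100 ng each of effector and reporter and lyse at about 9 hours. If possible, add a 24-hour series doubling from 6 ng of effector, with total DNA constant. Rank the variants within a single time and dose at which all exceed the neutral control, remain responsive to more plasmid, and give equal immunoblot bands.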